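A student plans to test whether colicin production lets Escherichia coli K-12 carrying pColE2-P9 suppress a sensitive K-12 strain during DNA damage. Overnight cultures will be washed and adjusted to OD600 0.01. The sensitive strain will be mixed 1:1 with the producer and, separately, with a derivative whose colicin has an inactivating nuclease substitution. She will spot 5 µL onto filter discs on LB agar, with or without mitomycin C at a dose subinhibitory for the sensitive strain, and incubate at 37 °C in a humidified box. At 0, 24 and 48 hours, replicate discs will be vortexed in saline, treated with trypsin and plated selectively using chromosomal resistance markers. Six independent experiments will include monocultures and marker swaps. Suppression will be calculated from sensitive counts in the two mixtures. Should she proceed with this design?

Colicin E2 is induced by the SOS response and released through lysis of the producing cell, so a mitomycin C dose that spares the sensitive strain could still kill many producers. That would alter competition for nutrients and would mislead if the comparator simply lacked the plasmid. Here, however, the comparator differs by a nuclease substitution and should retain induction, immunity and lysis. Those costs are therefore closely matched, and the monocultures would expose a substantial difference.

Killing could also continue after sampling, when vortexing brings released colicin into contact with cells that had escaped it on the disc. Colicin E2 is a protease-sensitive protein, so the trypsin step addresses this, and dilution further reduces exposure. Selective plating suppresses producer growth on the counting plates. Transfer of immunity is unlikely to matter, because this plasmid is not self-transmissible, and the chromosomal markers continue to identify each strain.

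The assay also needs a susceptible target within reach of the toxin. Sensitive K-12 has the BtuB receptor and Tol import machinery, and each spot will start with roughly tens of thousands of intermingled cells, keeping diffusion distances short. Some colicin may pass into the agar or bind the filter, but that would weaken suppression without creating it. Mitomycin C might make targets more vulnerable to nuclease damage as well as increasing production. This would complicate a claim about induction alone, but both routes fall within her question about suppression during DNA damage. The drug-free plates will show how much occurs through spontaneous induction, while the starting counts and marker swaps cover unequal inocula and marker costs.

She should proceed as planned. I am fairly confident that the risk of a misleading result is low, and that fewer sensitive cells with the producer than with the inactive derivative would reflect suppression by active colicin under these conditions.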